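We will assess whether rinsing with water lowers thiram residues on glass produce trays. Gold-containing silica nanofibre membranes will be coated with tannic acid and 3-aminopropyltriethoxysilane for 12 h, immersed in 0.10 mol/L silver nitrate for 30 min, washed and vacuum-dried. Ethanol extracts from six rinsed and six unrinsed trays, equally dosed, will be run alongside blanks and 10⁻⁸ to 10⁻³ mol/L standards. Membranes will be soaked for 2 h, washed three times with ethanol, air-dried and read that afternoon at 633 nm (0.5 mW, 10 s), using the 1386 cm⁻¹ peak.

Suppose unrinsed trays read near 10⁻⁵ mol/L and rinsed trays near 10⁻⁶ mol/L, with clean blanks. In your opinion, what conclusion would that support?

Calibration against solution standards assumes that samples resemble clean thiram solutions, with nothing competing for silver and with comparable extraction between groups. Produce can violate these assumptions through waxes, pigments and absorbed residue. Glass is nonporous and contributes little to ethanol, so these extracts should behave much like the standards. Tenfold selective suppression in the rinsed group is implausible.

The substrate must also remain active. Silver tarnishing or analyte loss could weaken spectra over weeks in air, but these membranes are read the same afternoon, and thiram binds strongly through sulfur. Any small loss would also affect the standards.

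The tannic acid coating could contribute bands near 1386 cm⁻¹, but clean blanks exclude a background large enough to explain the readings. Both concentrations also lie well inside the range of the standards.

The result would support the conclusion that water rinsing lowers extractable thiram on these glass trays roughly tenfold, or by about 90%, under the conditions tested. A detectable residue, about one tenth of the unrinsed amount, remains.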